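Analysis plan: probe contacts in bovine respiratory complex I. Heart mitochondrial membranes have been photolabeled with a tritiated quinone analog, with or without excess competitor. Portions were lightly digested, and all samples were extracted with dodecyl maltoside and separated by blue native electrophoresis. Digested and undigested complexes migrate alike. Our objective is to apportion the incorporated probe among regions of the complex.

Entire native lanes, from well to dye front, will be sliced and rerun on denaturing gels for protein and tritium detection. Excising only the main band could miss a strongly labeled piece released in detergent, because a modest mass loss barely alters migration. Such release has little direct documentation, so we will test for it.

Every competable band will be identified by mass spectrometry, since fast-running complex I fragments may overlap other quinone-binding proteins. Purified complex will also be labeled, digested and run directly under denaturing conditions. Labeled fragments found there but absent from the native band will suggest release, with the caveat that purification may alter labeling or cleavage.

Each fragment's competable counts will be corrected for loading and summed over all slices. The total will be checked against undigested complex. If released regions hold a fraction f, main-band shares will be multiplied by (1 − f). If f cannot be determined, conclusions will cover that band alone. Maps will group precursors with products, and shares will not be interpreted as affinities.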